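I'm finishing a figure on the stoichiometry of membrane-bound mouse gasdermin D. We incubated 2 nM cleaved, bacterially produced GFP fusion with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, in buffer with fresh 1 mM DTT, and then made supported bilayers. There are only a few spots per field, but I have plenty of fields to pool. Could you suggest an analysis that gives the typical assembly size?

Pooling now could present a few surviving particles as typical of the whole preparation. At your protein concentration, 1 mM DTT suppresses stable membrane association, and extra fields cannot recover what washed away. I would repeat the experiment as follows.

1. Use neutral HEPES-buffered saline free of DTT, TCEP and mercaptoethanol. For both gasdermin and caspase, divide stock reductant by the dilution factor, and desalt if needed. No dose is known to be safe.
2. Incubate three samples with your liposomes for an hour: cleaved protein, cleaved protein plus 1 mM DTT, and uncleaved protein. Dilute only afterward, then form bilayers.
3. Make dilution-corrected spot density your first panel. The reductant effect is not consistent across labs, and this will show whether it applies to you.
4. Size the reductant-free spots using Gaussians at whole multiples of one GFP's intensity, adjusting for dark tags.
5. Before protecting cysteines again, check for S-acylation, which bacterial protein can carry. Use N-ethylmaleimide, hydroxylamine, thiol capture and immunoblotting in that order, with C192A and hydroxylamine-free controls.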